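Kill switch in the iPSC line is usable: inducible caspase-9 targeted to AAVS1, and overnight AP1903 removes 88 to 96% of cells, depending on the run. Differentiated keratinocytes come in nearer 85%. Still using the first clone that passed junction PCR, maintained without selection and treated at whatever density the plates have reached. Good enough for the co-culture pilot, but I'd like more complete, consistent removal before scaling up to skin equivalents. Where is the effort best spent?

Put the effort into the clone, ideally one with the switch in both AAVS1 alleles. Junction PCR doesn't distinguish one copy from two, and a single copy leaves more cells below the killing threshold, especially as AAVS1 can silence during passage and differentiation.

Check your clone by PCR for the unmodified allele and copy-number ddPCR. If it's monoallelic or mixed, screen more clones or retarget. Compare three or so by killing in keratinocytes, check the winner's karyotype, and bank it early. Keep the iPSCs under selection if the cassette allows, and use CAG if you rebuild, since it resists silencing better than EF1α.

Meanwhile, standardize treatment at about 50% confluence and compare 1, 10 and 100 nM AP1903 for 24 and 48 hours. Regrow the survivors and treat them again. If most die, conditions were limiting and a second dose should help. If they resist, suspect silencing or untargeted cells, which more drug won't fix.

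Before scaling up, test a few skin equivalents, since stratified tissue may respond differently, and look for regrowth 10 to 14 days after washout. If a good biallelic clone still leaves too many survivors, add an independent switch at another locus.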